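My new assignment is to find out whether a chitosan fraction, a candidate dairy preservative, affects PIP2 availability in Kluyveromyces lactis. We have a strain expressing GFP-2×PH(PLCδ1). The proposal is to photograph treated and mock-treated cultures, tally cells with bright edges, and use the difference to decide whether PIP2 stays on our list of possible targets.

A quick verdict of "edges still bright, PIP2 uninvolved" could remove a real target from our list. Saccharomyces cerevisiae retains this probe through five hours of 5 mg/mL neomycin, yet that exposure reduces labeling when some PIP2 is already gone. I should allow for the same possibility in K. lactis.

So I need reporter strains with inducible myristoylated p110α, to lower PIP2, and with its kinase-dead form. During induction, each gets mock treatment, chitosan or neomycin. I will measure the labeled percentage against that strain's own mock, then recalculate without cells that take up propidium iodide to check for lysis.

Is this certain to work? No. The evidence covers neomycin with this probe in S. cerevisiae YPH499, and I am changing both species and compound. I can check the setup by seeing whether active p110α partly reduces labeling and neomycin reduces it further. Failing that, I will troubleshoot induction and lysis.

Even a response in live cells could reflect membrane disturbance. I will nevertheless keep PIP2 listed until this test is done, and take any response to binding and lipid assays.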